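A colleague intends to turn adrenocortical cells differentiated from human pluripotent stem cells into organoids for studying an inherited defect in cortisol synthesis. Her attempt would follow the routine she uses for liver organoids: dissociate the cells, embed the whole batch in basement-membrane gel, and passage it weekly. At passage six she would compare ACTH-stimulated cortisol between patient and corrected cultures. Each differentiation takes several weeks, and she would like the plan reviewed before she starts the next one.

The weak point is committing the whole batch to gel. Primary cortical cells from normal adult human adrenals grow adherently in Matrigel, and most are lost at passaging. Without matrix, they gather into organoids that can be passaged and that secrete cortisol. The comparison is untested for pluripotent-derived cells, so she should presume neither success nor failure in either format and let one divided batch decide.

1. Coat the suspension wells of a 24-well plate with 1.6% Pluronic F-127 in PBS for 2 hours at room temperature, and wash twice with PBS.
2. Prepare one medium for both formats. Use advanced DMEM/F-12 with 1× B27, 1× GlutaMAX, 1% penicillin-streptomycin, 100 µg/mL Primocin, 10 mM HEPES, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 500 nM A83-01 and 5 µM Y-27632.
3. Add, as starting doses, 500 ng/mL R-spondin1, 200 ng/mL WNT3A, 50 ng/mL EGF, 100 ng/mL FGF10, 25 ng/mL FGF7 and 50 ng/mL FGF2.
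4. Dissociate and count the cells, and divide them equally. Seed one half without matrix in the coated wells at 30,000 cells per well, and embed the other half in Matrigel at the same number per well.
5. Keep both at 37°C in 5% CO2, changing the medium every 3 days for up to 10 days.
6. Passage both, then count viable cells and stain a sample for NR5A1. Multiply the viable count by the fraction of viable cells that are NR5A1-positive. A total count alone could reward the growth of non-cortical cells.

She should also count at later passages before fixing the assay date, because adult cultures slow markedly after about passage three and the growth span of hers is an open question. For the next batch, she should run the equal split, then grow both patient and corrected cultures in the format that gives more viable NR5A1-positive cells after the first passage.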